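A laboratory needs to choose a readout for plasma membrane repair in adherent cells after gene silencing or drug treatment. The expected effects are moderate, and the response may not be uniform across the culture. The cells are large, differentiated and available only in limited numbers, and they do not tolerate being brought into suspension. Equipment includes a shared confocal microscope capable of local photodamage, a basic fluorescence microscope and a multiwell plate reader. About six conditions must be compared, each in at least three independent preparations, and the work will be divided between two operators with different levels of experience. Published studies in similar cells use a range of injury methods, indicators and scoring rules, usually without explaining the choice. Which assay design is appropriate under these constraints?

I would use confocal laser wounding with FM1-43, since it keeps cells attached, needs few of them and resolves uneven responses.

Start with 2 to 4 µM dye and 2 mM calcium, recording a baseline and then every two seconds for three minutes without saturation. Wound about 15 cells per condition per preparation, including calcium-free controls to define failed repair.

Partial silencing can leave traces ambiguous, so map cells on gridded dishes and score which remain an hour later. Loss doesn't reflect failed repair in every system, so check that unwounded neighbors stay attached and remaining cells exclude propidium iodide.

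Fix the laser settings, wound position and scoring rules in a pilot. Have both operators handle every condition, blinded. Compare cell loss, dye uptake and the fractions repaired, unrepaired and undetermined, using preparations as replicates.

If confocal time is scarce, use glass bead wounding with fluorescent dextran, followed by propidium iodide, on the basic microscope, accepting more variable injury. The plate reader would hide the heterogeneity.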